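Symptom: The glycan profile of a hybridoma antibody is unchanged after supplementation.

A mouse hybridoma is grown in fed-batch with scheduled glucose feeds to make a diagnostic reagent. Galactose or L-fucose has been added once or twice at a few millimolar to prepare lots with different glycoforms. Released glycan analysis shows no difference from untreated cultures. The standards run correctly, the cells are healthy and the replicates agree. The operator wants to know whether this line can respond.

Possible cause: The regimen may be hiding a useful sugar. Small boluses leave the precursor scarce beside a full glucose feed, and the same precursor may work when it takes over a substantial part of that feed. Good replication cannot reveal this problem.

Remedy:

1. Log the sugar as inactive under the bolus regimen, and keep it as a candidate.
2. Define S as the normal glucose amount per feed, stating whether it is in mass or moles. Supply f × S of test sugar and (1 − f) × S of glucose. Divide each amount by its stock concentration to obtain the volume.
3. Replace 10, 21, 42 and 83% for galactose, or 8, 17, 33 and 67% for fucose. Include glucose-only controls. If combining sugars, start below about 85% in total.
4. Use the mixture at every scheduled sugar feed. Day 4 or day 7 is a reasonable start for a 14-day process, but shorter cultures may need an earlier one.
5. Measure residual glucose, viability and osmolality, especially with fucose, which provides little energy. Lower f if glucose is depleted. Routine top-ups would alter the ratio under test.
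6. Subtract high-mannose glycans from total afucosylated glycans to obtain complex afucosylation, and then normalize to controls. Fucose can reduce both groups.
7. Select the lowest fraction with a useful shift and acceptable titer. For fucose, look near the middle of the range, since high levels can sacrifice roughly a fifth of the product.
8. Confirm with the production line in pH-controlled bioreactors, where the shift may be considerably larger.

Limits: Support comes from a few related CHO lines, experience elsewhere is mixed, and the benefit could reflect dose or timing as well as ratio. Check your hybridoma with parallel cultures receiving the same test sugar dose and schedule plus full glucose. Some sugars, such as lactose, may gain nothing from replacement. Enzyme inhibitors and metal cofactors can remain boluses.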